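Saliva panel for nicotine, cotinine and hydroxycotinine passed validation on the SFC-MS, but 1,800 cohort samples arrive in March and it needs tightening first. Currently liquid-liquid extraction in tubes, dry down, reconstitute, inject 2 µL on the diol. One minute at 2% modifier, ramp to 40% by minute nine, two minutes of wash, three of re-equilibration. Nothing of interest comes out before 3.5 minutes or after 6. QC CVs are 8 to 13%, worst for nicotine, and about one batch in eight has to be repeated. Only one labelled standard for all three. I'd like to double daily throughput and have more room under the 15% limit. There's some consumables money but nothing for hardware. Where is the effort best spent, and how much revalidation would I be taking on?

Spend the money on labelled standards for the other two analytes, then shorten the gradient and move extraction to plates. Settle all three changes before revalidating once.

- Add all three matched standards before extraction. They correct each compound's own losses and suppression, and are your likeliest route to fewer repeats.
- Check the dry-down, because free-base nicotine is volatile. Add about 50 µL of 1% HCl in methanol first, keep to 35 to 40 °C and stop at dryness. Comparing extracts spiked before and after evaporation will show the loss.
- Cut the 14 minute cycle to about 6.5. Your peaks elute at a nominal 14 to 26% modifier, so try 10 to 30% over three minutes, 1.5 minutes at 40% and two of re-equilibration. Check suppression in real saliva, and flatten the ramp if it worsens.
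- Use 96-well supported liquid extraction so preparation keeps up, retaining your current pH and solvent if suitable. If you can't process or evaporate plates, try precipitation with three or four volumes of acetonitrile and direct injection, provided sensitivity and peak shape hold.

The gradient and standards alone would need a partial validation. Changing extraction brings it close to a full one, so allow two to three weeks. Cover calibration and three accuracy and precision runs at four levels including the LLOQ, with five replicates each, plus selectivity and matrix effects in six donors, recovery, carryover, dilution and extract stability. Existing frozen and freeze-thaw stability data should carry over.

Make one run full batch length, and compare about 30 real samples by both methods. Screen blank saliva and new plates early, as background nicotine is common. If time runs short, keep the tubes and make the other changes.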